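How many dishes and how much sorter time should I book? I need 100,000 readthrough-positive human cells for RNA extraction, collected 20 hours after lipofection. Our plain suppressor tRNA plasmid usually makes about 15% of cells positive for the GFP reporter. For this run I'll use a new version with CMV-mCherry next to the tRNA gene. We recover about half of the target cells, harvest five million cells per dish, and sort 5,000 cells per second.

Don't base the booking on 15%. Your new Pol II marker can suppress Pol III output from the same plasmid, leaving far fewer green cells. A glance down the microscope may not warn you, because mCherry and the remaining green cells can look normal.

Until you have a pilot, allow for a tenfold drop, to 1.5%. Cells to harvest equal desired cells divided by the product of positive fraction and recovery:

100,000 / (0.015 × 0.5) ≈ 13.3 million cells.

That means three dishes and about 45 minutes of sorting, plus setup. Using 15% would suggest 1.3 million cells, which could leave you with only 10,000.

Tenfold is a planning margin resting on limited evidence, so measure your own fraction first. Compare the old plasmid, the new one, and the old one plus a separate mCherry plasmid at equal copies with promoterless filler. Add marker-only and inactive-CMV controls. Read them at 12 and 20 hours, then recalculate using the 20-hour green percentage of all live cells. If the two-plasmid mixture preserves your usual yield, use it, and one dish will suffice. Recloning mCherry in reverse is unlikely to help.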